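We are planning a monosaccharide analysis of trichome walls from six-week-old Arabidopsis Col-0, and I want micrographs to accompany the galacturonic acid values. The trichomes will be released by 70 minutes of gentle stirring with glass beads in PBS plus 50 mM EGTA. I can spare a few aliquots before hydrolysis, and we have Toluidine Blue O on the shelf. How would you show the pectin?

Most people would stain for 5 minutes, which suits vortexed trichomes. Most of your stirred ones would still be pale, wrongly suggesting that EGTA had stripped their pectin. Both kinds turn pinkish purple in about an hour, though that comparison comes from looking rather than measuring.

Stain a separate aliquot with Ruthenium Red before interpreting any faintness. An even red demonstrates pectin but could hide a partial loss, so leave amounts to your sugar analysis. For the figure, use an hour in Toluidine Blue O and show both stains together.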